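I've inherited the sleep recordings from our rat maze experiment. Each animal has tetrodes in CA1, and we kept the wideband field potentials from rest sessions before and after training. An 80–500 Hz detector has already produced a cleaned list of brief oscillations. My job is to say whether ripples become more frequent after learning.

Above all, I must measure each event's peak in the unfiltered field potential, searching down to about 60 Hz once mains hum is dealt with. CA1 also produces gamma, and a short, strong burst below 80 Hz is spectrally broad enough to trip the detector. Filtered, it would look like a ripple, so extra gamma after training could pose as extra ripples. I'll compute a time-frequency spectrum at each envelope maximum, check that the peak stands clear of slower activity, and tally events below 80 Hz separately for each session.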